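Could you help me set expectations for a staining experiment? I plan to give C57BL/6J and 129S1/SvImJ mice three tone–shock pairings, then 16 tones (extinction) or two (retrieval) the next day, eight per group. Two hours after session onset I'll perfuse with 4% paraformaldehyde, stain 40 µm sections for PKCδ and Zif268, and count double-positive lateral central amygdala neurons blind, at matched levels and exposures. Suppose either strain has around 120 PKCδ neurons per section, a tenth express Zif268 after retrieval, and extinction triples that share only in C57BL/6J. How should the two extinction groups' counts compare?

A double-positive count depends on two things: how many neurons stain detectably for PKCδ, and what share of them have made enough Zif268 to cross the scoring threshold. Zif268 reports recent activity-dependent gene expression, and two hours after session onset is a reasonable time to detect the protein. Timing perfusion from onset also gives the short and long sessions the same interval since the first tone.

A strain with fewer stained PKCδ neurons could give fewer double-positive cells despite identical activation. To mimic a threefold difference, however, 129S1/SvImJ would need only about 40 such neurons per section against 120 in C57BL/6J. Both strains are taken to have around 120, and matched levels limit anatomical sampling differences. Even a 10% shortfall would only move a count of 36 to about 32. Reporting the PKCδ total and the percentage double-positive will make this clear.

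Hearing 16 tones instead of two could also induce Zif268 independently of extinction learning. That limits how the rise within a strain is explained, but both extinction groups receive the same tones, so unequal exposure cannot produce the difference between them. If there were no strain difference in recruitment, their counts would be similar, near 12 if neither responded or near 36 if both did.

On the stated assumptions, the C57BL/6J extinction group should average about 36 double-positive neurons per section (30% of 120), against about 12 in the 129S1/SvImJ extinction group (10% of 120). That is a threefold difference, or about 24 cells per section, with both retrieval groups near 12. It would indicate greater recruitment of PKCδ neurons during the extinction session in C57BL/6J, consistent with the poor extinction characteristic of 129S1/SvImJ, although staining alone would not show that these cells cause extinction.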